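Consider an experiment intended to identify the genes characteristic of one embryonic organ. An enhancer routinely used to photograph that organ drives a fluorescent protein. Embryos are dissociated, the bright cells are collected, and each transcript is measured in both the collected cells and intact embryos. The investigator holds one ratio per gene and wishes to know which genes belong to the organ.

Let tissue i supply a fraction fᵢ of embryonic RNA, and let the sorter recover a fraction rᵢ of it. Its share of the sort is pᵢ = rᵢfᵢ/R, where R sums rf over all tissues. A transcript exclusive to it is therefore enriched by pᵢ/fᵢ = rᵢ/R.

Shape, which guides the microscopist, appears nowhere in this expression. Equally recovered tissues are equally enriched, and every additional labelled tissue raises R and dilutes the target.

Thus the fly tracheal enhancer btl, also active in midline, amnioserosa, lateral ectoderm and endoderm, sorts poorly. Expect roughly twofold trachealess enrichment where f would permit tenfold or more. Subtracting midline removes just one of four unwanted terms.

The procedure follows. Find the terms by imaging whole embryos at high gain at every stage collected. Compare them by qPCR across several gates, using markers for each labelled tissue and one unlabelled tissue. Tighten gates if the unlabelled marker persists, and validate a new label if off-target markers match the target. Since imperfect markers and measurement also depress ratios, no single ratio establishes purity.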